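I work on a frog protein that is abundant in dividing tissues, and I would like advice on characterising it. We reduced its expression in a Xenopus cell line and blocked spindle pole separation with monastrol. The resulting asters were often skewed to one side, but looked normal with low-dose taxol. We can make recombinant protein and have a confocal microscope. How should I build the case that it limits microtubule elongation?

Monoasters form when monastrol inhibits Eg5 and microtubules radiate from unseparated poles. Disturbed dynamics can skew the array through a mechanism that remains unclear. Too little of a growth-promoting protein may do this as well as too little of a growth-limiting one, and taxol can correct either. Your plan should therefore allow both answers.

Begin by disassembling spindles on ice and returning the cells to their normal culture temperature. Collect confocal stacks across the recovery and compare prometaphase spindle volumes with controls. An unwarmed sample is essential, since frog microtubules may withstand chilling and leftovers give regrowth a head start.

Then add your recombinant protein to tubulin, both below and above the concentration needed for spontaneous assembly, and measure polymer formation and cold survival. If it builds or protects polymer and depleted cells recover sluggishly, call it a promoter despite the asters. Opposite results favour your hypothesis, although elongation itself needs EB3 comet measurements during mitosis.

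This warning comes from narrow evidence in human cells, and other groups' findings are mixed, so verify it in Xenopus.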